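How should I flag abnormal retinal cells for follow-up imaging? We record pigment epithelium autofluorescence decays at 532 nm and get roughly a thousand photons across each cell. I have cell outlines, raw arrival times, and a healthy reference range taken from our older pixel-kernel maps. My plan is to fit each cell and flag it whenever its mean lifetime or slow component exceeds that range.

Each decay is built from individual photon arrivals, and very few land in the late bins of a small kernel. Summing a whole cell samples that tail better, which may explain why cell fits tend to return longer mean lifetimes. Your old range could therefore flag healthy cells.

Rebuild the reference from raw data, treating reference and test eyes alike. Sum histograms inside complete cells, omitting one-pixel borders. Require 300 photons, fit two exponentials by maximum likelihood, and report τm = a₁τ₁ + a₂τ₂ with amplitudes summing to one.

Do not flag on the slow component, which repeats poorly even after summing. Use phasors instead: g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with h(t) the cell histogram and ω equal to 2π times the pulse rate. Flag cells outside the healthy cloud in both scan directions.

Not every lab finds the same offset, and it can vary with brightness and fitting algorithm. Check yours by analyzing the reference recordings both ways and subtracting.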